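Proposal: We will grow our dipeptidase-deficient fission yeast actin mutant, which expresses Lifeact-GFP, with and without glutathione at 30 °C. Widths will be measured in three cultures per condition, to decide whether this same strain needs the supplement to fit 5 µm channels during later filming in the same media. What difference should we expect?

Review: Both groups carry a probe that can alter the property being measured, which misleads whenever the result is taken to describe unlabelled cells. In endothelial cells, for example, a labelling antibody traps secreted cargo and changes how granule fusion responds to an actin drug. Lifeact may likewise change a response, since it can partly correct mutant shape and so might hide a supplement's benefit.

Your decision, however, concerns the tagged strain itself. Any narrowing by Lifeact will also be present in the channels, so it belongs in the answer.

The difference may be small or undetectable, even though impaired breakdown can expose rescue in untagged cells. That would still tell you what you need. Run the comparison as written, find the fraction of cells narrower than 5 µm in each medium, and supplement only if it usefully raises that fraction.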